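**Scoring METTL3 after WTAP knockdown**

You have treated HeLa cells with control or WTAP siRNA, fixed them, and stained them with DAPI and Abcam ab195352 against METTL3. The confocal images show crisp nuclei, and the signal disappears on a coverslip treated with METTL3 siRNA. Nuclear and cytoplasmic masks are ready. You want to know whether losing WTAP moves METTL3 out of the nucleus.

Scoring these images could misreport real relocalization as no change or simple nuclear loss. In immunofluorescence, ab195352 largely misses cytoplasmic METTL3, although it detects both pools on western blots. Your knockdown control establishes specificity but cannot expose an unseen pool.

Stain fresh coverslips with Proteintech 15073-1-AP. Before calculating ratios, confirm that it shows a cytoplasmic gain when blots of clean fractions do and, where possible, when anti-tag staining of tagged METTL3 does. The evidence for this antibody difference comes from one laboratory, so run those checks in your own cells.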